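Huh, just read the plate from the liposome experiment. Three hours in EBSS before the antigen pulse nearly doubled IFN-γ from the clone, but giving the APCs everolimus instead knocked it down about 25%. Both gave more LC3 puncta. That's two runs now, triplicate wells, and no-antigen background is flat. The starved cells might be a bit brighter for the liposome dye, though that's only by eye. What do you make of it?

My best bet is that starvation increases liposome uptake, while everolimus dampens the response independently of processing. Both treatments gave more puncta but moved IFN-γ in opposite directions, so autophagy alone is a poor explanation. The doubling looks worth pursuing, while I'd want a third run before trusting the 25% drop.

Rapamycin treatment of B-cell APCs can lower IFN-γ despite washing and normal viability, uptake and surface MHC. Everolimus may do likewise in your cells, perhaps through carryover or weaker costimulation, which might also mask a real autophagy benefit.

Next run, titrate minimal peptide, which needs no processing, onto each APC group. Compare at subsaturating doses, since excess peptide hides suppression. If everolimus lowers peptide and liposome responses by the same fraction, suspect general suppression. Alongside, measure the dye by flow in live APCs, with a 4°C pulse to estimate surface binding, and stain for MHC and CD86. If EBSS improves only the liposome response, the effect is in uptake or processing. Then adjust the liposome dose to match dye signals, and if the advantage disappears, uptake explains it.

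For carryover, add supernatant from washed, treated APCs to untreated, peptide-pulsed APCs plus clone. If it suppresses, wash more or lightly fix the APCs after pulsing. Fixation also helps exclude drug leaking from cells later.

If the boost survives matched uptake, check LC3-II with and without bafilomycin, since puncta can also reflect blocked clearance, then test dependence with ATG5 or ATG7 knockdown.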